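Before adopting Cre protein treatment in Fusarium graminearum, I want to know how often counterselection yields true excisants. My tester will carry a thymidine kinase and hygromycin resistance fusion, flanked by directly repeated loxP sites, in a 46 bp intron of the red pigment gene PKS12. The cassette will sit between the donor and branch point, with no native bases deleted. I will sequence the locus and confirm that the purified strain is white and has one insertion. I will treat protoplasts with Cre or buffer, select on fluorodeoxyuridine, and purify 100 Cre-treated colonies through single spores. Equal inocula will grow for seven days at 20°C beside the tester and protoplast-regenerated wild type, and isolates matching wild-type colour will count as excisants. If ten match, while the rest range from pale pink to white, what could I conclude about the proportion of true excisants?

Fluorodeoxyuridine selects for loss of thymidine kinase activity, which can come from mutation or silencing as well as excision. Colour is meant to separate these, and a red isolate is fairly persuasive, since a point mutation in the kinase would leave the disrupting cassette in place. Single-spore purification makes mixed colonies unlikely, and equal inocula grown beside regenerated wild type account for most effects of handling on pigment.

But must a true excisant be red? Cre removes the cassette and leaves one 34 bp loxP site, so my 46 bp intron becomes at least 80 bp. That length is not unusual for a fungal intron, and the donor, branch point and acceptor all remain. The added sequence is more troubling. Its two 13 bp inverted repeats can fold into a hairpin in the RNA, close to sites the spliceosome must recognise. Splicing might tolerate this, or it might become inefficient; labs report mixed results for loxP scars in short fungal introns. Retaining an 80 base intron would shift the reading frame, so the same event that removes the obstacle could leave PKS12 poorly expressed.

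In that case, correct excisants would be pink or even white, and I would count them as failures. The pink isolates make this a real concern, because simply inactivating the kinase should leave a strain as white as the tester. Ten good matches do not show that the scar is harmless, as they might be the darkest members of a variable population or carry different repair products. Sequencing the tester cannot settle this, and none of my colour standards has the excised allele.

I could therefore conclude only that 10% recovered wild-type colour. That is a plausible floor for excision, subject to sampling error, but the true proportion could be much higher, even close to all of them. I am confident about this ambiguity, though unsure how much the scar actually impairs splicing. Before judging the method, I would run PCR across the locus in all 100 isolates and sequence excision-sized products from each colour class, taking the proportion from those genotypes.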